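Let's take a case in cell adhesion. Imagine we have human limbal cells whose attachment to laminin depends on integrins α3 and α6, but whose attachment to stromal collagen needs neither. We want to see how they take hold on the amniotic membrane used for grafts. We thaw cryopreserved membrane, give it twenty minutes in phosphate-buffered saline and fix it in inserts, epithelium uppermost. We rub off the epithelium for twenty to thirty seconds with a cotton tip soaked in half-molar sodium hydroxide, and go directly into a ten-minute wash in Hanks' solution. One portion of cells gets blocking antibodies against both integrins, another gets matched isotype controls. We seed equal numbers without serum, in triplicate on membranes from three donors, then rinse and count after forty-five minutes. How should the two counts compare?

Amniotic epithelium sits on a laminin-rich basement membrane, with collagenous stroma beneath. Sodium hydroxide rapidly breaks up the cells so that they wipe away, and our cells then attach to whichever layer is left uppermost. We might wonder whether the alkali takes the basement membrane too, since exposed stroma would let them attach despite the antibodies. That would require stripping a tough, cross-linked sheet over much of the surface. Cell membranes give way much faster than that matrix, and we allow only twenty to thirty seconds before washing, so we expect the laminin surface to remain largely in place.

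We should therefore count substantially fewer cells with the blocking antibodies than with the isotype controls, on membranes from all three donors. Without serum we supply no extra adhesive proteins, and forty-five minutes gives the cells little time to lay down their own. Some will still hold on through incomplete blockade or other receptors, but the drop tells us that early attachment to the graft depends largely on α3 and α6 integrins binding laminin.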